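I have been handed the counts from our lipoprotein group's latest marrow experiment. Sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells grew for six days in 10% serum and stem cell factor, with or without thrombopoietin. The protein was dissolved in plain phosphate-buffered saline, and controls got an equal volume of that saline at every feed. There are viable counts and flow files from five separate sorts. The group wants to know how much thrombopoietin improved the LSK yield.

Most people would start by dividing treated counts by control counts. Before I do, I should check what entered the wells along with the protein.

If it had arrived on apoA-I/phospholipid nanodisks, I would want empty disks as another arm. Over several days those particles alone can increase total and absolute LSK numbers with no detectable β-catenin stabilization, so part of a cargo's apparent benefit can belong to its carrier. I couldn't dismiss that on the grounds that HDL suppresses LDL-driven proliferation, which is a different circumstance.

But this protein came in saline, and the controls received the same saline on the same schedule. There are no disks to account for, and the simple ratio answers the question.

I'll calculate LSK yield as viable cells times the LSK fraction of viable cells, average the replicate wells, and take treated over control within each sort. Then I'll compare log yields as five pairs. My summary will give total and LSK counts, with no claim about engraftment.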